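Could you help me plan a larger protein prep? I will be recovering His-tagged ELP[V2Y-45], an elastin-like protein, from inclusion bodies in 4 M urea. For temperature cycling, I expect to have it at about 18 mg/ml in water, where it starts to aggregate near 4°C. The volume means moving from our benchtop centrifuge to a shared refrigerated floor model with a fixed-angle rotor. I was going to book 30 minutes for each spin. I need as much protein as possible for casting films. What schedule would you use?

The change that matters most is to start with a 2-minute cold spin in a pre-chilled rotor. Your protein's transition spans a temperature range, so most of it stays in the cold supernatant, but the loss grows with spin time. Thirty minutes can cost about a third. Early aggregation may contribute, although the rise with time may mainly reflect the centrifuge warming the sample.

For this construct, a 2-minute spin has been shown to halve the loss. Your floor model may behave differently, so I have included a check.

1. Chill the rotor ahead of your booking, and cool the water and the bottles for the cold step.
2. Add ammonium sulfate to 0.4 M and spin for 20 minutes at 25°C and 17,000 g, using a second rotor if possible. Discard the urea-containing supernatant. Urea raises the transition temperature, and limited evidence suggests that 4 M puts it beyond practical warming.
3. Weigh the pellet and resuspend it in 4°C water at 7.5 ml per gram.
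4. Spin matched aliquots in the cold floor rotor at 4°C and 17,000 g, one for 2 minutes and one for 30. Measure their temperatures immediately, and improve the cooling if they warmed.
5. Run volume-matched pellets and supernatants on a gel. Look at contaminants as well as product, since it isn't established whether the short spin costs purity.
6. Spin the batch for the shortest time that gives acceptable purity. Decant promptly and save the pellet until you have checked it on a gel.
7. Hold the supernatant at room temperature for 30 minutes, then spin for 20 minutes at 25°C and 17,000 g and collect the pellet. This run stays full length because you now want the product to sediment.

If both test spins lose similar, substantial amounts, try re-extracting the pellet in cold water. If the short one recovers more and is clean enough, adopt 2 minutes for the floor model.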